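Disabling something often leaves a trace of activity, which circumstances can magnify.

A protein can be blocked by a tethered tail that mimics its binding partner. A control tail, mutated so that it should not bind, may block just as well, probably because the tether keeps it highly concentrated beside its target.

Likewise, heavily irradiated soil can retain a few living bacteria. Once the soil is wetted they may multiply and be counted as the strain that the experimenter added. Both supposed blanks can produce a substantial signal.

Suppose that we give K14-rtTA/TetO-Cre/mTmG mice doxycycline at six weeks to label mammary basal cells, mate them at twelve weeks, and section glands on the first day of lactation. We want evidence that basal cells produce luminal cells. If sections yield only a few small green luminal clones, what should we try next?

This design also trusts an off state, and records any lapse permanently. Uninduced Cre corresponds to the weakened tail or the surviving bacteria, and inheritance of the label supplies the magnification. Luminal cells that label themselves would be scored as basal descendants, so cutting more sections could simply collect more false positives.

K14-rtTA/TetO-Cre can indeed label luminal cells without doxycycline, probably through promoter leak in pregnancy, even when virgin labeling is strictly basal. The evidence is qualitative, so the next experiment should measure the rate. Collect never-induced mice carrying all three transgenes at the same parity and day of lactation. Count luminal clones per amount of epithelium, with mice as replicates, and subtract their mean from the induced mean. Unless an excess remains, report the clones as probable driver leak.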